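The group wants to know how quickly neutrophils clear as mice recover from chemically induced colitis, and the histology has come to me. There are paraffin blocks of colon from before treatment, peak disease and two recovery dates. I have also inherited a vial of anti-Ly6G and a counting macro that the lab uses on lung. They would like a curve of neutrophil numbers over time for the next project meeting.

Healing itself could bend this curve. The absorptive epithelium of mouse distal colon carries plenty of Ly6G without any inflammation, whereas the proximal end has hardly any. Ulceration removes those cells and repair can restore them, so the lung macro might report regrowth as lingering neutrophils. There is no constant baseline to take away, and raising the cutoff will not remove cells that really express the antigen.

My working order is therefore as follows.

1. I will build the count around neutrophil elastase, with EpCAM to exclude epithelium and DAPI for nuclei. This matters more than any macro setting. Myeloperoxidase would serve, at the cost of including some monocytes. Lipocalin-2 or S100A8 alone could bring inflamed epithelium back into the count.
2. I will try the stains, plus Ly6G, on both ends of an untreated colon and on a peak-disease block. The protein evidence comes from frozen sections, so I have to find out whether our clone shows the epithelial signal in paraffin.
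3. I will choose sections at one distance from the anus for all dates, so that position cannot masquerade as time.
4. I will rewrite the macro to identify epithelium first and then count elastase-positive cells lacking EpCAM, verifying ring-shaped or segmented nuclei in a subset.
5. I will tally crypt abscesses and intraepithelial neutrophils by hand, as the crowded signals will confuse the software. Should only Ly6G work, I will confine automation to the lamina propria and submucosa.
6. I will plot each mouse as neutrophils per millimetre of muscularis mucosae, because tissue area changes as swelling subsides.

The workflow has no formal benchmark, so the pretreatment distal sections are my practical check. They should yield almost nothing. Ribbons of detections following the surface or crypts would send me back to step four. If Ly6G ribbons appear in my meeting slides, the captions will attribute them to distal colonocytes.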